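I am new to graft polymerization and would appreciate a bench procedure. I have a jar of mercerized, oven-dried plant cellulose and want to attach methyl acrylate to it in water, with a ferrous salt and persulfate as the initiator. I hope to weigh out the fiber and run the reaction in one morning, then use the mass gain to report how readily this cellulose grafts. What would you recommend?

A one-morning run could lead you to report that your cellulose barely grafts when it only needed a day in water. Citrus peel cellulose prepared like yours gains around 2% if used directly, and more than 80% after a 24 h stirred soak. That is not guaranteed for other plant sources, but it makes soaking the first thing to try.

1. Record the dry mass of a 0.5 g portion, and stir it slowly in 100 mL of water at room temperature for 24 h. Allow the whole day, as nobody can yet promise you that less will do.

2. Bring that suspension to 40 °C. Add ferrous ammonium sulfate and potassium persulfate at a 1:1 molar ratio and stir for 10–15 min. You will have to find the dose by trial, and a few millimolar of each is a reasonable opening guess.

3. In a hood, slowly add distilled methyl acrylate to 0.24 mol/L. React for 120 min at 55–65 °C, in air with a condenser fitted.

4. Wash with water, Soxhlet-extract with acetone for 72 h to remove homopolymer, and dry. Report the added mass as a percentage of the starting mass.

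Follow those conditions closely. Even soaked citrus fiber gains no more than about a tenth of its mass at 45 °C, with half the persulfate, or in a one-hour reaction. Using 50 or 125 mL of water also cuts the gain sharply.

Low yields tempt people to purge with nitrogen or reduce the iron. With soaked citrus fiber in this procedure, purging makes no improvement and halving the iron makes things worse. Air could still matter if you skip distillation, use an open beaker, or reduce or change the initiator.

Put your fiber on the stirrer the morning before, and do your first graft at 55 °C with equimolar salts and no nitrogen.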